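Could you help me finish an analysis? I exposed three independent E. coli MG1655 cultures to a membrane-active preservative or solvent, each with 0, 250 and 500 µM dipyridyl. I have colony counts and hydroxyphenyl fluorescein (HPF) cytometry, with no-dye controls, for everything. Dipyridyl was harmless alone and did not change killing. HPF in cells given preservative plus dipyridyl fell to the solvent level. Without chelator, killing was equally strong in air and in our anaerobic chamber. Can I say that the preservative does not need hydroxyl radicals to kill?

Data like these arise when a compound provokes radical formation but kills through damage that is lethal anyway. Binding iron then removes the radical signal without saving the cells.

A failed rescue can mislead when the chelator has not suppressed radicals. With a membrane-active compound, otherwise harmless dipyridyl can even increase the signal, DNA damage and killing. Findings differ between compounds and labs, so the thing to check is the signal in co-treated cells. Yours fell to baseline. That problem is therefore absent, and you can use the ordinary interpretation.

1. Set the HPF gate using the no-dye controls, apply it consistently, and tabulate the percentage of positive cells in every condition.
2. For each culture and chelator dose, calculate log reduction as log10(CFU without preservative / CFU with preservative), where CFU means colony-forming units. Both counts should come from the same dipyridyl dose.
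3. Plot log reduction and HPF against dipyridyl dose, showing all three cultures. Give the uncertainty in the difference in killing so that readers can see how small a rescue you could have missed.
4. Calculate aerobic and anaerobic log reductions against their own solvent controls. In the methods, document the anaerobic starters, the oxygen-purged medium and the check that an obligate aerobe could not grow.
5. State the conclusion directly: "Dipyridyl returned the HPF signal to baseline without reducing killing, and killing was undiminished anaerobically. Hydroxyl radicals are therefore not required for killing under these conditions."

Label the fluorescence axis as HPF signal, since the probe is not perfectly specific for hydroxyl radicals. Keep the words "not required", because radicals may still cause some damage in air. Your two lines of evidence agree, and you need no further experiment to make this claim.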